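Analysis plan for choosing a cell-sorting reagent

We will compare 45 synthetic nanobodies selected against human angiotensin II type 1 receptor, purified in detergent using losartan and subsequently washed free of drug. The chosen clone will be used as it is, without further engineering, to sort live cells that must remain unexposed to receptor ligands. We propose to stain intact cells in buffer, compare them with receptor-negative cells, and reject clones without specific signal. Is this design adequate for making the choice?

The design is adequate. Nanobodies from this kind of selection can require a particular antagonist to bind the extracellular face, so a negative stain in buffer misleads when the aim is to find every useful binder or assign epitopes. Our reagent, however, must work unmodified on cells that receive no drug. A clone that needs an antagonist fails that requirement, and identifying its antagonist would not change our choice. Staining without ligand is therefore the right pass/fail test.

We will proceed as follows.

1. We will prepare intact receptor-expressing cells and matched receptor-negative cells in the buffer intended for sorting, so that the screen reflects the final use.

2. Each clone will be applied to both populations at 250 nM in 100 µL for one hour at 4 °C. Washing and detection will be identical across clones.

3. Every run will include a detection-only control and a binder known to stain untreated cells. If that binder fails, we will repeat the run before scoring any candidate.

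4. We will gate on live single cells and, in the expressing population, on an independent marker of receptor expression. For each clone we will record median fluorescence in that gate and in the receptor-negative cells.

5. A clone will pass if its signal on expressing cells is reproducibly and clearly above both its own signal on receptor-negative cells and the detection-only background. We will fix the threshold from the controls before examining the candidates.

6. Passing clones will be titrated in the same buffer and ranked by how well they separate the two populations at a practical concentration.

7. Failures will be recorded as unsuitable for sorting untreated cells. That entry will make no claim about which face they bind or their value for other projects.

We will run the screen as proposed, without added ligands, and adopt the passing clone that gives the cleanest separation.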